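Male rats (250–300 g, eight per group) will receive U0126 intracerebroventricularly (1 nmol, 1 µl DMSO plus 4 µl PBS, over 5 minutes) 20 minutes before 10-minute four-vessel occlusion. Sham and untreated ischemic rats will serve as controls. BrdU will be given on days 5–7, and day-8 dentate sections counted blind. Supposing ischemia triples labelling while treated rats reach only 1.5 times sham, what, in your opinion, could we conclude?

I notice first that only the treated rats receive DMSO and a ventricular injection, so I need to ask whether those could explain the difference. One microlitre of DMSO is about 1.1 mg, or 4 mg/kg, far below the systemic doses usually associated with neuroprotection. It enters at 20%, but mixing into roughly 300 µl of cerebrospinal fluid brings it towards 0.3%, and that fluid turns over in a couple of hours. Going from 3 to 1.5 times sham means losing 75% of the ischemic increase. Such a brief solvent exposure is unlikely to do that five days later, and a needle injury would, if anything, tend to add labelled cells.

Next I check whether there is enough inhibitor. One nanomole in 5 µl is 200 µM, falling to roughly 3 µM across the cerebrospinal fluid, with higher levels near the ventricle. U0126 inhibits isolated MEK at around 0.07 µM and works in cells at low micromolar levels, so inhibition in the adjacent hippocampus during occlusion and early reperfusion is plausible.

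That exposure should last hours, however, whereas BrdU is given on days 5–7. I would therefore be testing an early trigger of the later response. That is a sensible experiment, although the trigger could be either a proliferative signal or part of the injury that provokes proliferation.

Assuming the difference is statistically secure, I would conclude that U0126 pretreatment removes about three quarters of the ischemia-induced rise in dentate BrdU labelling, supporting a role for MEK/ERK signalling around the time of ischemia. A vehicle-injected ischemic group would make the attribution formal, and I would expect it to remain near three times sham. I would describe the result as reduced cell proliferation, since day-8 BrdU counts alone do not identify new neurons.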